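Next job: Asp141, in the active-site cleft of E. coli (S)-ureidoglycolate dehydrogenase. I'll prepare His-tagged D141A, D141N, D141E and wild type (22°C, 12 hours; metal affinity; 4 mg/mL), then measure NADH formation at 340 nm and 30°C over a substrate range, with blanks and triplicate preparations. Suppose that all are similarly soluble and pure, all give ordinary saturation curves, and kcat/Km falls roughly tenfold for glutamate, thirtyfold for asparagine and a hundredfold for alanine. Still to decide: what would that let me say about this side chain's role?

Let's imagine we credit Asp141 with a role in the reaction and turn out to be wrong. What could our controls have missed? The obvious candidate is folding, because a gel and an absorbance reading count protein, and we divide our rates by that number whether or not every molecule works.

How much damage would we need? For inactive protein to explain everything, about 90% of D141E, 97% of D141N and 99% of D141A would have to be dead, in three preparations each, while staying as soluble as wild type at 4 mg/mL. That is unlikely for single changes in a cleft, two of them conservative. We also have a clue in hand: a dead fraction lowers apparent kcat and leaves Km alone, so a shifted Km would need another explanation. Circular dichroism and a melting curve would add reassurance, although small local rearrangements would remain possible.

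Now we can put sizes on the effects. At 30°C, the losses correspond to roughly 1.4, 2.0 and 2.8 kcal/mol, which is reasonable for weakening a polar contact. Glutamate keeps the charge but changes the reach, asparagine keeps the shape but loses the charge, and alanine loses both. The threefold steps between mutants are too small to divide neatly into charge and hydrogen-bond contributions.

So we can say that Asp141 contributes substantially to catalytic efficiency without being indispensable, and that both its carboxylate and its geometry appear to matter. We should report kcat and Km separately, at saturating NAD+, because their ratio alone cannot distinguish substrate binding from chemistry or identify Asp141 as the catalytic base.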